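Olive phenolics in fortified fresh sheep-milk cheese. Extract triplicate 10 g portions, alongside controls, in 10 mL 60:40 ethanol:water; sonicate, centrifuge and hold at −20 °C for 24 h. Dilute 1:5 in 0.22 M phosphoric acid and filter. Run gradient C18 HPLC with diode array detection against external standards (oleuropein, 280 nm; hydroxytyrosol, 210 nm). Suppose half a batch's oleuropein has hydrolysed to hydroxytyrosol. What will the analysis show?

Let's follow an oleuropein molecule out of the cheese. It starts among wet protein and fat, then meets ethanol, diluted by the cheese's moisture to roughly 40%. It dissolves readily, although some stays with the curd. Sonication warms it briefly, then it spends a day at −20 °C while fat and protein settle out. Finally, it waits in dilute acid for injection.

Could it hydrolyse along the way, so that we create the change ourselves? Ethanol and cold suppress enzymes, and the acid suppresses them further. Its ester bond can undergo acid hydrolysis, but substantial conversion needs heat or prolonged exposure, so hours in a cool autosampler should cost little. Meanwhile, the released hydroxytyrosol is vulnerable to oxidation, but cold and acid protect it. Both should arrive much as they left the cheese.

At the detector, could a neighbour be mistaken for either? Peptides and aromatic amino acids absorb here, especially at 210 nm. To hide a twofold change, though, they would need to co-elute and rival the fortified compounds' signals. The gradient makes that unlikely, and our control cheese and diode array spectra would expose it.

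So we should see oleuropein at about half its level in unhydrolysed fortified cheese, with a clear rise in the earlier-eluting hydroxytyrosol peak. Conversion is mole for mole, so each milligram lost yields about 0.29 mg of hydroxytyrosol (154/540), subject to their extraction recoveries. Their combined mass will fall because we aren't measuring the remaining fragment.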